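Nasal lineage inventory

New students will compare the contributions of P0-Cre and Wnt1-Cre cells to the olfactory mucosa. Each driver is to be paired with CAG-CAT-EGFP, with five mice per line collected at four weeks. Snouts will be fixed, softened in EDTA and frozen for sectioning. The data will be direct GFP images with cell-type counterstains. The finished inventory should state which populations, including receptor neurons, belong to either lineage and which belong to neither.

The natural first move is to strike off any population that is dark with both drivers. However, both crosses share a reporter and readout, so they can share a blind spot. Native GFP shows no receptor neurons with either driver, yet P0-Cre labels some when ROSA26-lacZ is read by amplified staining. It remains open whether silencing or insufficient fluorescence is responsible.

1. **Pair each driver with ROSA26-lacZ as well.** This is the essential addition. It uncovers neurons with P0-Cre, although the same gain is not established for Wnt1-Cre.

2. **Stain four-week sections for OMP and for β-galactosidase with tyramide.** OMP identifies mature receptor neurons among their labelled neighbours.

3. **Carry Cre-negative tissue through every step.** Amplification can raise background, so take your cutoff from these slides.

4. **Search many labelled patches.** Positive neurons may be scattered, and some may still escape detection.

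5. **Compare native GFP with tyramide-amplified anti-GFP.** Results are inconsistent between labs, so count labelled OMP-positive cell bodies on adjacent sections from several of our mice, with Cre-negative controls. Switch to amplification if it yields clearly more, and omit it if both yield similar positive counts. Neither finding rules out partial silencing. When both yield nothing, rely on step 1, since silencing, failed recombination and real absence look alike.

6. **Run an early ubiquitous Cre control before accepting a negative.** Nearly all cells of that type should be labelled at four weeks. Otherwise, the readout cannot support exclusion.

7. **Validate any late or inducible driver at its own stage, retaining ROSA26.** In mouse blood, Z/AP and Z/EG can pass the early control yet under-label with later Cre. Z/EG can stay unrecombined despite Cre exposure, so an intact allele on PCR does not prove Cre was absent. Those effects are not established for our reporter or tissue.

8. **Record Cre history in the inventory.** Labelling alone does not prove neural crest ancestry. Accept clear positives from either reporter, and enter "neither lineage" only when the controlled ROSA26 series is also negative.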